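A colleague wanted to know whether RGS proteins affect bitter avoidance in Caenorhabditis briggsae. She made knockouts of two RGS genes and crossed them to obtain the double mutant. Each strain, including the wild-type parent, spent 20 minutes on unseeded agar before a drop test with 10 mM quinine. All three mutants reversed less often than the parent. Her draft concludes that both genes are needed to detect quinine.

The conclusion should wait until she has tried longer periods without food. In C. elegans, rgs-2 and rgs-3 mutants first appear insensitive and later become hypersensitive, possibly because fasting eases signaling that was too strong for effective sensory output. Single mutants switch by roughly 30 minutes, while the double needs 45 to 60. One shared wait can therefore point in the wrong direction.

She should test every strain, including the parent, at 10, 30, 45 and 60 minutes, using fresh worms each time. Each point needs buffer, 1 mM and 10 mM quinine, with at least 40 animals per condition over three days. She should then subtract the parent's response fraction at the same dose and time, plot the differences and test for a genotype-by-time interaction.

Recovery at the strong dose with hypersensitivity at the weak one would suggest excess signaling. The timings come from one gene pair in another species and may not transfer, so she should extend any curve that is still climbing at an hour.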